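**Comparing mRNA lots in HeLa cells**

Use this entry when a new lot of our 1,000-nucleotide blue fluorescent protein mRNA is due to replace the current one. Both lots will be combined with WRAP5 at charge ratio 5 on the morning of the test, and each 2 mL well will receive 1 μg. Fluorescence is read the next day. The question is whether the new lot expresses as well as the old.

Fluorescence arises as cells translate delivered mRNA, so it reflects their condition too. Fresh particles damage HeLa membranes at 2 μg per well, unlike particles refrigerated mixed for a month. Both lots here go in fresh at a nontoxic 1 μg, so proceed normally.

1. Mix both with 3 nmol WRAP5 per microgram and wait 30 minutes, so that preparation matches.
2. Transfect one plate without serum for four hours, because serum during uptake lowers expression.
3. Add serum, wait 20 hours for protein to accumulate, and compare the lots' fluorescence directly.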